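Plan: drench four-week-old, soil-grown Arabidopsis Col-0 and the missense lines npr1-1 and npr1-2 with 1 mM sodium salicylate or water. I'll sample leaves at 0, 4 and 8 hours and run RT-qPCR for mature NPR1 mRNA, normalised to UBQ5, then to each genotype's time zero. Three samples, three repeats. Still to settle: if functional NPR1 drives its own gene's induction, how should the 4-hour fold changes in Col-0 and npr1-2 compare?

RT-qPCR of mature mRNA measures the balance of synthesis and decay. UBQ5 corrects for input, and dividing by each genotype's time zero removes baseline differences. Salicylate activates NPR1 protein, so if that protein promotes its own transcription, the rise depends on having a functional copy.

Could unstable mutant mRNA hide an induction? Both alleles are missense, so there is no premature stop to trigger nonsense-mediated decay. Even a constitutively shorter half-life would lower basal and induced levels together and cancel from the steady-state fold change. It would also bring the transcript to its new level sooner, making induction easier to see at 4 hours. Masking would require decay to accelerate after salicylate specifically in the mutant, which nothing here suggests.

The 4-hour fold change should therefore be larger in Col-0 than in npr1-2. Col-0 should rise above its water control, perhaps twofold as a rough estimate, while npr1-2 should stay near its water control or rise only weakly if some function remains. I expect reduced induction in npr1-1 too.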